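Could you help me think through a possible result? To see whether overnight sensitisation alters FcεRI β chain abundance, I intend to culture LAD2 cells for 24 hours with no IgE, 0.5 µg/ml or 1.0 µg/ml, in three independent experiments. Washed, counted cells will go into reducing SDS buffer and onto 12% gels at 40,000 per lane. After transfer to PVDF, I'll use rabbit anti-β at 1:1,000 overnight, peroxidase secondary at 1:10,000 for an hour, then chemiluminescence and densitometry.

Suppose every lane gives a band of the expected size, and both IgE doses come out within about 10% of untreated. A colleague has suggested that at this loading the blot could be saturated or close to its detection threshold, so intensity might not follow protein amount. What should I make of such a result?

I start with what densitometry assumes. It works best on soluble proteins from ordinary cells, which survive lysis and give signal in proportion to their amount. LAD2 cells carry granule proteases, and β is a four-pass membrane protein, so I wonder about recovery. Prompt denaturation in reducing SDS should limit proteolysis and dissolve the membranes, though, and every lane has a full-size band. To hide a real increase, losses would have to be greater after IgE by just the right amount at both doses. I find that unlikely.

Then I consider your colleague's concern. I estimate that 40,000 cells give roughly 4 to 10 µg of protein, a modest load, and β is not a very abundant protein. For a doubling to appear as 10%, the response would have to be almost flat. That takes severe saturation, which usually shows as clipped pixels or hollow bands. Near the detection threshold, I would expect faint bands and erratic ratios, so close agreement across three experiments argues against that too. Mild compression is possible, but it would only conceal a small change. A shorter exposure and half and double loads of untreated lysate would cheaply show how much there is.

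I also ask whether a flat result is biologically surprising, given that IgE raises surface FcεRI. It does so largely by stabilising receptor at the plasma membrane, whereas your lysate includes both surface and internal β. Surface receptor can therefore rise with little change in the total.

I would take the result at face value: 24 hours with 0.5 or 1.0 µg/ml IgE produces no substantial change in total β chain per LAD2 cell. With clear, unclipped bands, the loading is an unlikely explanation. I would leave open a shift of roughly 20%, and draw no conclusion about surface receptor levels.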